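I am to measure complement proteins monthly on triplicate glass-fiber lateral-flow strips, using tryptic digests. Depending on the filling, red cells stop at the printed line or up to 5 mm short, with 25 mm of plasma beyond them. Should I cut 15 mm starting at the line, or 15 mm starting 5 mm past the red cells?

The line is fixed to the device, while the sample moves. If my sampling wanders over uneven material, I will record the wandering as change. Plankton survey ships can register cooling in a warming ocean, possibly because their routes drift into colder water.

My route is the cut. On these strips the first 5 mm of plasma can yield almost twice the protein per area of the remainder, for reasons unknown. Months when red cells reach the line would look like complement rises.

I will measure from the red cells. After checking our device's profile, I will discard 5 mm and extract everything from there to 20 mm. Then I will scale each triplicate to its own mean total protein, keeping the raw values too.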